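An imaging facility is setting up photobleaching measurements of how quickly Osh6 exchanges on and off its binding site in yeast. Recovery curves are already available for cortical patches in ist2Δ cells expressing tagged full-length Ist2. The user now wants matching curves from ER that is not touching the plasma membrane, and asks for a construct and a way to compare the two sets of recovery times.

Most people would delete Ist2 residues 878–946 and bleach whatever lights up inside the cell. Consider, though, how the curve arises. Recovery reflects bleached molecules being replaced, so it reports normal exchange only where binding sites are intact and accessible. Deleting that anchor leaves a long disordered linker loose, and Ist2 then tends to mislocalize into what look like aggregates. Slow recovery there could reflect trapping. Since a replacement plasma membrane anchor restores localization, the linker apparently needs two attachments, which rules out simply releasing it.

The measurement thus needs a different carrier:

1. Attach residues 704–761 to a stable ER resident, on its cytosolic face, after a spacer of about 20 to 40 residues. Try several designs, as this graft is untested.
2. In ist2Δ cells, compare each with full-length Ist2 and an ER marker. Require a nuclear ring, and reject recurrent puncta or weak signal.
3. Verify Osh6 recruitment against a binding-site mutant.
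4. Only then bleach and compare half-times, checking transport separately.

Findings vary among laboratories and aggregation is unconfirmed biochemically, so image the truncation alongside.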